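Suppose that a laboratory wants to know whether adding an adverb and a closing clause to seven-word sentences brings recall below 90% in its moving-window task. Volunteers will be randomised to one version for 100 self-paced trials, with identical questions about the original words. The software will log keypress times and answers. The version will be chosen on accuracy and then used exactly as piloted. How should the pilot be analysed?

Model answer. Remembering an item from the other version is no concern, because each volunteer sees only one.

Expanding a task that people time for themselves may change their approach to all of it. Here, longer sentences may well have their original words read about a quarter faster, conceivably because the mask reveals the length. That would confound a reading-time comparison meant to isolate some other factor.

This question, however, concerns accuracy under each version as it will actually be used. If quicker reading contributes to poorer recall, it is part of the effect wanted, and it cannot make the answer wrong.

The usual analysis applies. Fit a logistic mixed model to correct and incorrect answers, with version as a fixed effect and random effects for participants and items. Estimate each version's average accuracy with a confidence interval, and see whether the extended version's interval lies below 90%.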